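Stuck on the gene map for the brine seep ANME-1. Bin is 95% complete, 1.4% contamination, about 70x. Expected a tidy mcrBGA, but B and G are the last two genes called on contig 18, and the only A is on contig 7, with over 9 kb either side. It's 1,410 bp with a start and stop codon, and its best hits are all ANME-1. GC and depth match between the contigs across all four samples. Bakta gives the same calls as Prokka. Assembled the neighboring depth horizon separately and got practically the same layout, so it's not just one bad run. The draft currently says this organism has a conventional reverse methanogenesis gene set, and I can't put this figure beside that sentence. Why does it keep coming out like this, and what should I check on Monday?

I suspect two mcrA copies. Some ANME-1 carry a normal mcrBGA plus a separate A about 300 bp shorter, of unknown function. The repeat could break every short-read assembly after mcrG, leaving an uncalled fragment.

On Monday, search the raw DNA after G against full-length ANME-1 McrA with blastx (nucleotide alignment if very short). Check contig 7's A for flanking XerC/XerD-type integrases, the duplicate's signature. Align both pieces to the reference: shared positions with different neighbors indicate two loci. Translate A's flanks to catch a miscalled start or frameshift.

Then open the graph in Bandage and inspect read pairs and depth. Roughly 140x over A, with pairs linking it to both G and contig 7, supports duplication, though 70x doesn't exclude it. Clipped reads without spanning pairs suggest a misjoin needing local reassembly. Confirm with G-to-A PCR and Sanger sequencing, or long reads.

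Draw both contigs. If you find the fragment and integrases, keep your sentence and report a probable mcrBGA interrupted by assembly, plus a truncated mcrA. Otherwise, leave copy number and linkage unresolved.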